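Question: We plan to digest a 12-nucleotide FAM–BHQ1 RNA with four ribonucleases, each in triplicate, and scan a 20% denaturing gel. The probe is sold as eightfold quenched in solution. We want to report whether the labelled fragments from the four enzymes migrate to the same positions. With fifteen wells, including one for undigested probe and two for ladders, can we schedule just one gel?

Best answer: A performance figure from one setting sits next to a measurement in another, which often spells trouble. Such figures carry their original conditions along, just as a membrane-helix predictor's general accuracy can flatter its performance on a particular protein family. Here, BHQ1 may lose most of its quenching during the run, probably through chemical change, so an eightfold correction could badly understate the amount cleaved.

For that to hurt, your conclusion must depend on comparing intact and product intensities. You are comparing fragment positions. The full-length band may well be bright, but the undigested lane identifies it, and its brightness doesn't move the fragments.

Schedule one gel. Load the twelve digests and undigested probe between the two ladders, scan, and compare migration.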